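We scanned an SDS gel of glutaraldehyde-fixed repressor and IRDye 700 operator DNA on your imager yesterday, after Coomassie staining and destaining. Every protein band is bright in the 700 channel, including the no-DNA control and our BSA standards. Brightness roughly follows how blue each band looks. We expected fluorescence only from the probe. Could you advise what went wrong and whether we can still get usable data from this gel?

The signal is coming from the Coomassie, which fluoresces strongly in the 700 channel when bound to protein. That is why your BSA and no-DNA control are bright and why intensity follows the blue colour. It does not indicate a fault with the imager or your probe.

Unfortunately, you are unlikely to recover reliable probe data from this gel. The two dyes share a channel, so scan settings cannot separate them, and even extensive destaining usually leaves enough Coomassie to interfere. You can still use it to assess crosslinking and compare protein bands. Rescan at lower intensity if any are saturated. A band found only with DNA would be suggestive, but would not prove that it contains probe.

Next time, scan straight after electrophoresis, then stain, scan again and align the images using the ladder and gel edges. Use a clean tray that has never held Coomassie, and wipe the scanner glass first. Choose Orange G or dye-free loading buffer, because bromophenol blue also fluoresces at 700. Include probe-only and no-DNA lanes, and expect the latter to be essentially blank before staining.

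Although glutaraldehyde reacts poorly with duplex DNA, a short probe can stay with a fixed oligomer in SDS, showing which bands carry DNA. This works for p53 but may not for your repressor, so compare fixed and unfixed samples, loaded unheated and run cold. If you only need to show binding, or want an affinity, a native gel shift is the better assay.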